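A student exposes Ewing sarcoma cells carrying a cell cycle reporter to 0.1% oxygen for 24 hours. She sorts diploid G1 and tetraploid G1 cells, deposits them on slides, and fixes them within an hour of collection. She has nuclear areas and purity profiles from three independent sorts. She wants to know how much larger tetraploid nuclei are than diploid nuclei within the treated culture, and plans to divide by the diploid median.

**1. What would a hasty verdict on her plan get wrong?**

It would reject her diploid reference merely because the cells had been hypoxic. That objection belongs to experiments in which sorted cells are expanded. Over several passages in normal oxygen, descendants of severely hypoxic diploids can develop nuclei as large as those of their tetraploid siblings, hiding the difference. The evidence comes from a single line, but it justifies unexposed, passage-matched diploids and repeated measurements in such work. Her cells were fixed within an hour, so they had no passages in which to change. Her question also concerns two fractions of the same treated culture. The sorted diploids are the right reference.

**2. How should she carry out the comparison?**

She should first inspect the purity profiles and confirm that the reporter gate kept diploid G2/M cells out of the tetraploid G1 sample, since both have the same DNA content. She should apply identical outlining rules to all slides, excluding clumps and fragments. Within each sort, she then finds the diploid median and expresses every nucleus as log2(area / diploid median). Next, she chooses common bins from the pooled values and plots both fractions. Finally, she reports the ratio of medians and the proportion of tetraploid nuclei above the diploid 95th percentile, treating the three sorts as her replicates.

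**3. How should she read the answer?**

She can take it at face value as the size difference at collection. If nuclear volume doubles and shape stays constant, projected area rises by 2^(2/3), or about 1.6, which is about 0.67 on her log scale. This is a rough guide, because nuclei can flatten on slides. A ratio near one would call for ordinary checks of gating and slide preparation, since delayed enlargement cannot occur in fixed cells. She needs no additional cultures to answer her question.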